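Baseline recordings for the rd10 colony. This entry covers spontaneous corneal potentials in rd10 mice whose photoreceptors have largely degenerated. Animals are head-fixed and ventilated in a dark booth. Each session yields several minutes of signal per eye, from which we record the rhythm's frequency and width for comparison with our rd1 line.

A quick session under urethane could put a drug effect into the colony records as a strain trait. In rd1, it turns a 10-15 Hz peak about 5 Hz wide into a 7-8 Hz peak about 1 Hz wide. That evidence is limited, and the shift in rd10 would need its own check.

1. Give both strains intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), because this keeps the rd1 frequency near that of isolated retina, even in paralysed, ventilated animals. Never compare across anaesthetics.
2. Leave out benzodiazepines, since diazepam nearly abolishes the oscillation.
3. Supplement with 10% ketamine doses before an hour passes. Paralysis conceals reflexes, so it requires prior surgical anaesthesia, ventilation, a validated top-up schedule and continuous heart monitoring.
4. Gradually slow ventilation to 60 breaths per minute on pure oxygen, monitoring gas exchange. This separates breathing artefacts from the rd10 rhythm near 5 Hz.
5. Fit averaged log spectra with an aperiodic background plus Gaussians, so the slope does not bias the peak. Enter the mean and 2.355 standard deviations.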